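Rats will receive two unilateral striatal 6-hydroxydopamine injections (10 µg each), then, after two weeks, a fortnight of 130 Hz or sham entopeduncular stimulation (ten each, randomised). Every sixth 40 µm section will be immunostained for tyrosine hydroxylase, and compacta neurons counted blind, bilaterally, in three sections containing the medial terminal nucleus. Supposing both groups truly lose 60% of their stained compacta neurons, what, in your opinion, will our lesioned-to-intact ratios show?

A true loss of 60% leaves 40% of the stained neurons, so the question is whether the sampling would move the measured ratio far from 0.40.

The main concern is that three sections may not represent the whole compacta, since striatal lesions deplete it somewhat unevenly. Every sixth 40 µm section gives a spacing of 240 µm, so the three span about half a millimetre of a nucleus roughly 1.5–2 mm long. They nevertheless pass through a well-populated region that projects heavily to the striatum, and the medial terminal nucleus both matches the level between sides and separates the compacta from the relatively spared ventral tegmental area. To read 0.60 instead of 0.40, this region would need half as much survival again as the nucleus overall. That is unlikely after two striatal deposits, and a discrepancy of several percentage points is more plausible. Any such offset should also be similar in both groups.

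Surviving neurons may also shrink, making them slightly less likely to appear in a section. For cells about 15–20 µm across in 40 µm sections, a 10–20% reduction in diameter lowers profile counts by roughly 3–7%, moving 0.40 only to about 0.38. Other counting errors largely cancel against the intact side.

The lesioned-to-intact ratios should therefore average about 0.4 in both stimulated and sham rats, with scatter between animals and no systematic group difference. They will fairly report a loss of about 60% of tyrosine hydroxylase-positive neurons, with no protection from stimulation.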